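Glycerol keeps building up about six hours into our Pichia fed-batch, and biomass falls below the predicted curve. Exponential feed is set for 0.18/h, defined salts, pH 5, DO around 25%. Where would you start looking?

I'd start with the feed rate, because 0.18/h is close to Pichia's maximum on glycerol in defined salts, and any shortfall compounds. Pause the feed until DO spikes, then restart at 0.12 to 0.14/h, recalculated from measured biomass.

If glycerol builds up again, check these in order:

- The feed calculation may overestimate starting biomass or yield. Use measured dry weight and about 0.5 g/g, and verify pump delivery by weight.
- A nutrient may be running out, especially if trouble starts at the same biomass at either rate. Check ammonium, and that the feed contains 12 mL/L PTM1 with biotin.
- The DO probe may be reading high. Check its calibration and see whether extra oxygen speeds glycerol consumption.
- If you use X-33, its weak histidine synthesis may limit growth. Compare flasks with and without histidine, and if it helps, supply 10 to 15 mg per gram of expected dry biomass.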